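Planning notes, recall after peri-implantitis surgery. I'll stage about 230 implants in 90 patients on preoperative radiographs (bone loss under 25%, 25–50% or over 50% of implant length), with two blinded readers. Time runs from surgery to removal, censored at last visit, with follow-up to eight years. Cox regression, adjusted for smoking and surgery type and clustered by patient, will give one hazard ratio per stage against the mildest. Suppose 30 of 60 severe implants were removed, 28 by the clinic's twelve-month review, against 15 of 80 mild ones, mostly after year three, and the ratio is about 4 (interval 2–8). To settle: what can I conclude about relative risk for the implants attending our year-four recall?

Cox regression compares implants still in place at each removal and pools those comparisons into one ratio, assumed constant over time. Could timing undermine that here? Severe implants lost 28 of 60 in year one, then only 2 of the remaining 32, whereas mild implants mostly failed after year three. The ratio of 4 therefore blends a huge early excess with a late risk that may be equal or reversed.

I can't tell year-four attenders that severe staging quadruples their risk. I'll plot survival by stage and run a landmark analysis of implants still present at year four, keeping patient clustering. With at most two severe removals left, that estimate will be very imprecise, so mild cases need continued surveillance too.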